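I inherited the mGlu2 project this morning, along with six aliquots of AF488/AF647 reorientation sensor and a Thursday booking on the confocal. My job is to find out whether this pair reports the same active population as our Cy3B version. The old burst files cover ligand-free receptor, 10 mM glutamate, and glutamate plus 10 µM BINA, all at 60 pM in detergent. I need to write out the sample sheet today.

My instinct is to match every concentration, since the receptor's pharmacology has not changed. But I will be exciting at 488 nm, and there BINA contributes fluorescence that was no trouble at 532 nm. Dim bursts could disappear into it, and I could never subtract my way back to them.

So my third tube gets 1 µM BINA, from a stock diluted tenfold to keep the solvent equal. Alongside 10 mM glutamate, that should reorient the receptor fully while letting bursts stand out.

This is a working dose resting on a qualitative observation from one microscope, so I want two checks. I will measure buffer with and without BINA at Thursday's laser power, looking for rates far below our roughly 6 kHz search threshold. I will also see whether 1 and 10 µM give equal active fractions on the Cy3B reorientation sensor.

Afterward I will remove background rate × burst duration from each channel, using each tube's own rates. Then I can compare state populations between pairs, with both doses stated.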